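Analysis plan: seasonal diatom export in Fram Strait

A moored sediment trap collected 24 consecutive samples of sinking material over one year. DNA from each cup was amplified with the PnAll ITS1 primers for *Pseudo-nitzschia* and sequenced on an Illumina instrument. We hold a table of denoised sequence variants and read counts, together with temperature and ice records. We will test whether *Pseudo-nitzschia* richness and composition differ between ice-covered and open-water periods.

Variants will be identified before any diversity calculation. PnAll primers perfectly match *Fragilariopsis oceanica* and may amplify other polar genera, whichever instrument reads the products. Length filtering cannot remove its 190 bp product, which lies within the target range.

1. We will compare variants with references covering *Pseudo-nitzschia* and other cold-water diatoms, labeling each as confirmed target, non-target or unassigned. Amplification alone will not establish genus.
2. Richness will count confirmed target species, merging variants of the same species. Adding unassigned variants will give an upper estimate.
3. Each proportion will equal a species' reads divided by all confirmed *Pseudo-nitzschia* reads in that cup. Cups without targets will have zero richness and undefined proportions.
4. Non-target and unassigned reads will be reported separately as shares of all reads.
5. We will recalculate with unassigned reads in the denominator and investigate variants that alter conclusions.

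Using every read would halve all target proportions wherever *F. oceanica* supplies half the reads, potentially creating a false ice effect. These proportions describe amplified copies and have not been validated against cell counts.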